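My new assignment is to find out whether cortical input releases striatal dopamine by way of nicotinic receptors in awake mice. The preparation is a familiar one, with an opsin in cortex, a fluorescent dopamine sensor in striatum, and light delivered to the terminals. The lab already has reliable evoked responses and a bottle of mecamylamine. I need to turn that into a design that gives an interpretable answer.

The decision that matters most is how the antagonist gets there. An intraperitoneal injection is easiest, but even 10 mg/kg can spare terminal-evoked dopamine while removing much of a sensory response. Perhaps artificial drive overwhelms a partial block, though that is untested. I can't count on dimmer light to fix it, and side effects cap the dose.

I will therefore use an optofluid cannula to infuse exactly where I stimulate and record. Each session will consist of a baseline block, 10 minutes of 2 µg/µL mecamylamine at 0.06 µL/min, and an identical second block. Every mouse also gets a saline day, in balanced order, to reveal rundown and fluid effects. My paired measure is percent remaining, or 100 times the second peak divided by the first.

In dorsomedial striatum I would anticipate losing a little over half. Support for that is narrow, so I'll pilot it at our site. I'll also see whether evoked cholinergic interneuron calcium signals hold up, because such a concentrated solution could block NMDA receptors as well.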